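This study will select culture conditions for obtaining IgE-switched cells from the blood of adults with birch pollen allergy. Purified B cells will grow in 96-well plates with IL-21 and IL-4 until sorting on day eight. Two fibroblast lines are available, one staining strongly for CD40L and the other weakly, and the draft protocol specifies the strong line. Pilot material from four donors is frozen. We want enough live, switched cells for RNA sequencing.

The leading candidate will instead be the weak line, at about 4,000 feeders per 1,000 B cells. IgE switching needs IL-4, yet as little as 1 ng/mL can cost viability and yield, particularly under strong CD40L expression. Adding more weak feeders supports growth and is not equivalent to raising expression per cell.

We will cross both lines with 1,000 or 4,000 feeders and 0 or 1 ng/mL IL-4, randomising replicate wells within each donor. IL-4 will be given only at seeding, while IL-21 will be replenished at 10 ng/mL. The IL-4-free arm, our choice if numbers alone mattered, reveals the price of switching.

Responses will be viability, total live B cells and live IgE-positive cells. Coding IL-4 (A) and expression (B) as −1 and +1, we will fit y = b0 + b1·A + b2·B + b12·A·B at each density, allowing for donor. A negative b12 indicates antagonism.

Because the expected ranking rests on few feeder clones, these data will decide. We will then titrate IL-4 upward from 0.1 ng/mL and confirm the recipe in new donors.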